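Anyone counting plankton would assume that, if the symbiont *Richelia* shines orange in some diatoms on a filter, diatoms without orange are unoccupied. In certain blooms, however, the symbionts of one host fluoresce red like its chloroplasts. Nobody knows why, and finding them means gently crushing live cells on glass.

Clinical microscopists can lose scabies cases in a similar way. Scraping cuts mites apart and hatching breaks eggs, so a slide may hold only pieces, which someone searching for intact specimens dismisses. Both searches succeed on one appearance of the target and return a false zero for another. Users of our imaging facility should bear this in mind with requests like the following.

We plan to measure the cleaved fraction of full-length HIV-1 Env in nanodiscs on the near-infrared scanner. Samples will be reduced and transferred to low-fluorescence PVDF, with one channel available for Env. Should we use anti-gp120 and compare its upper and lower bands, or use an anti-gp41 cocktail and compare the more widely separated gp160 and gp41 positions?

Either ratio needs one detector to register two forms, and any form it overlooks drops out of the denominator. Bright free gp41, like orange symbionts or intact mites, shows only that the easy form is visible. Missed precursor would push the result towards complete cleavage. The resemblance is one of pattern, since the antibody problem is unexplained and known from one viral clone. Nanodiscs need checking.

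We recommend anti-gp120, because an anti-gp41 cocktail can miss uncleaved gp160, which may run near 140 kDa. First test that band on a parallel blot with 2 µg/ml 2F5, which binds the membrane-proximal external region. Confirm that your Env has the epitope, and include known gp160 and empty nanodiscs. Specific staining of only the upper band, however faint, supports precursor. Then calculate lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals, and report it as approximate.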